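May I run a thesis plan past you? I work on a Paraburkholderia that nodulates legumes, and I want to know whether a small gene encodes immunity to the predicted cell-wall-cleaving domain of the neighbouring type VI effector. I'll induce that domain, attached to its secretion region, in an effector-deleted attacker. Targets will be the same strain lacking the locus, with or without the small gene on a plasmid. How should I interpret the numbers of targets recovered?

If unprotected targets die and the small gene rescues them, assign the pair, using empty-vector and secretion-deficient attackers as your baseline.

If both targets survive, withhold judgment. Same-strain competition misses a real pair in Aeromonas, where a functional, secreted domain spares kin lacking immunity. Whether that extends to your symbiont is something to test.

Show that your construct is secreted, then express the domain with a periplasmic signal in a second species, such as E. coli. Use the secretion region alone for comparison. No toxicity means checking expression and leaving activity unsettled.

If it is toxic, make that species your target. First compare wild-type and secretion-mutant secretomes to find the other antibacterial effectors, and delete them so their killing cannot swamp yours. Keep structural and immunity genes. The new attacker should kill only when the full effector is supplied. Then induce your construct more strongly in it, and compare targets with and without the small gene, including kin under matching conditions. Call it an immunity gene if it prevents that killing.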